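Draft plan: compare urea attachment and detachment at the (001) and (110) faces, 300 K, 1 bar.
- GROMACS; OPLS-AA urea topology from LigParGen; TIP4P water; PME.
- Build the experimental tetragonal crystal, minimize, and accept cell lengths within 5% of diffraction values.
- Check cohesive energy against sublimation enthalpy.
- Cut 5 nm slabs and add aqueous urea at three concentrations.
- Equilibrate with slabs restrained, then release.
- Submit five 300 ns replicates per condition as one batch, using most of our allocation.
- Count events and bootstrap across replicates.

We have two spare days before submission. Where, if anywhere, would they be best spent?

A urea molecule starts at its experimental lattice position, and minimization moves it only to the nearest energy minimum. Acceptable cell lengths show that such a minimum exists near the tetragonal structure, while a reasonable cohesive energy shows that it has about the right depth. Neither establishes that the lattice survives thermal motion at 300 K.

That gap matters because automatically assigned LigParGen parameters are not fitted to crystalline urea, whose packing depends on directional hydrogen bonds and the geometry of its amino groups. Once warm, molecules could rotate, shear into another packing or become disordered. Restrained equilibration would conceal this, so the first sustained test would come during the batch that consumes most of the allocation.

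A molecule leaving the surface enters TIP4P water, where the model's solubility may differ considerably from experiment. Sublimation enthalpy does not constrain hydration, so all three solutions could be undersaturated enough to consume a 5 nm slab. Moderate dissolution is useful signal, but losing the crystalline core is not. At the counting stage, rearranged or melting material would still register as attachment and detachment events. Five replicates could agree closely, and bootstrapping would give tight intervals for surfaces that were no longer (001) or (110).

The two days should go to a short unrestrained pilot with production settings. Run the bulk crystal for 10 to 20 ns at 300 K and 1 bar with the cell free to change shape, alongside both solvated slabs at the lowest concentration for a few tens of nanoseconds. Follow cell geometry, molecular orientation and the number of ordered layers. This costs about one percent of the planned nine microseconds, although it cannot exclude a much slower transformation.

If the interior remains tetragonal and surface loss extrapolates to an intact core at 300 ns, submit. If the lattice holds but the slabs dissolve too quickly, raise the concentrations. If the bulk lattice changes, withhold the batch until a urea model parameterized for the crystal passes the same pilot.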